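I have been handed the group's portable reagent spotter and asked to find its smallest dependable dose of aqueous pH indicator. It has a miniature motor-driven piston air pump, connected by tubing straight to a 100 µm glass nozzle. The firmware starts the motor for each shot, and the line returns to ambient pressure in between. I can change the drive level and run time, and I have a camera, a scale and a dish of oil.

The usual move would be a gentle drive and a longer run, but that treats pressure as available from the moment I press the button. My motor has to accelerate and compress the air in the line before the meniscus gives way at 2γ/R, twice the interfacial tension over its radius.

That is the same start-up a pulsed diaphragm pump goes through. There, weak drive fires irregularly until the pulse is long enough to make a drop roughly twice the achievable minimum. I should therefore drive this pump hard and briefly.

I will begin at full drive and 10 ms, with no restrictor, since steady-flow estimates probably exaggerate the output. If nothing emerges, I will lengthen the pulse until it does. Then I will come down in 1–2 ms steps, photographing five drops each time and converting diameters with V = πd³/6. I will keep the last duration before misses or a sharp rise in spread.

I cannot assume a piston pump shares those timings, so I will watch for jetting, sweep a lower drive too, and confirm my choice on fresh drops.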